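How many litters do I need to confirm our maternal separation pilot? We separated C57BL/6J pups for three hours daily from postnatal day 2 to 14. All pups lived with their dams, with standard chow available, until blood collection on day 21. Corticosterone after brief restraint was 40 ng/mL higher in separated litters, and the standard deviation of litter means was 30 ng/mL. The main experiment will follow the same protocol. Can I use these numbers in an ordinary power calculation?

Yes, you can, with the usual allowance for a pilot's uncertainty.

Carrying over a corticosterone effect becomes unsafe when pups are weaned early and the replacement food differs between experiments. Pups living on nutritionally incomplete recovery gel from about day 14 tend to be underweight with raised resting corticosterone, whereas those on moistened chow can look much like controls. An effect obtained on gel may partly reflect malnutrition and may vanish on chow.

Your pups stay with their dams until sampling, with milk and chow available in both groups and both experiments. There is no replacement diet to account for, so proceed as usual.

1. Treat the litter as the experimental unit, because littermates share a mother and a treatment. Average the sampled pups within each litter, keeping the sex balance consistent.

2. Calculate litters per group as approximately 16 × (SD/difference)², for 80% power at two-sided α = 0.05. Your figures give 16 × (30/40)², or 9 litters per group.

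3. Allow for imprecision in the pilot. If a difference of 30 ng/mL would still matter to you, plan for that, which requires about 16 litters per group. Confirm the number with power software, since the shortcut runs slightly low for small samples, and add a margin for lost litters.

4. Assign litters to groups at random. Keep the restraint duration, time of day and delay to blood collection the same as in the pilot.

5. Spread both groups across assay plates, and have the samples measured blind. Record body weights as part of routine welfare monitoring.

6. Compare litter means with a t test, or fit a mixed model with treatment and sex as fixed effects and litter as a random effect. Report the difference with its confidence interval as the effect of your separation procedure on corticosterone after restraint.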